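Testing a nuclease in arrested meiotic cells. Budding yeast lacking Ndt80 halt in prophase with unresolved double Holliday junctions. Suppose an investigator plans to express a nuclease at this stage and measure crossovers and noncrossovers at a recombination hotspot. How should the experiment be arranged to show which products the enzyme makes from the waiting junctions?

Arrested cells keep breaking their DNA, so new products need not come from old junctions. At HIS4::LEU2, this breakage makes constitutively active Yen1 yield excess crossovers, whereas yields are roughly equal once it ends. First check whether products rise without induction. If so, let junctions accumulate in a REC104-FRB anchor-away strain, then stop breaks in half the culture with rapamycin, giving the rest DMSO. Induce an hour later, keeping uninduced controls for both, and confirm that rapamycin alone gives a plateau. Compare the crossover-to-noncrossover ratios of what induction adds. Assign to accumulated junctions only the bias that persists without new breaks.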